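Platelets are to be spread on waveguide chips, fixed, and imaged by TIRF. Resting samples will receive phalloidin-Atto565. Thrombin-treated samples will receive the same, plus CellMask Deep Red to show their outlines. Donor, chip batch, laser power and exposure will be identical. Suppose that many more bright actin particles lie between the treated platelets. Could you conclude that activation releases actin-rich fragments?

Model answer. Variation between donors cannot explain the result, since both samples come from one person.

However, the measured label has a companion stain in only one group. A second stain can change where the first ends up, and deposits on a support are prominent under evanescent light. Any produced here would fall entirely in the thrombin group and look like shed fragments. Release could be exaggerated or wholly spurious, so the conclusion does not follow.

In tissue sections on waveguides, phalloidin with CellMask gives dense spots that are absent with phalloidin alone. This happens with both Atto565 and Atto647N, so it is attributed to the pairing, although the mechanism is unknown. Its occurrence with platelets needs testing.

Stain treated platelets with phalloidin alone and with the combination, and image them identically. An excess confined to the combination points to an artifact. A blank chip given both dyes is no substitute, as it cannot distinguish the pairing from one dye sticking. Then compare resting and treated samples using phalloidin only. Obtain outlines from separate CellMask chips, bleached through the waveguide beforehand to reduce the background from dye bound to the chip.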